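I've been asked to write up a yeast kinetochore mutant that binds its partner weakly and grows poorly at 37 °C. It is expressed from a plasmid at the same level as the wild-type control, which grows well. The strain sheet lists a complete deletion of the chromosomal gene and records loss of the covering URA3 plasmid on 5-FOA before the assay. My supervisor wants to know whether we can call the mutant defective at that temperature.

I would hesitate if these cells contained a temperature-sensitive resident protein. It could persist and outcompete a weak binder, or mask defects by assembling with the mutant, and I would have to remove it. Reports of these effects conflict, so such hosts need checking individually.

But our gene is deleted and the covering plasmid is gone, leaving the mutant as the sole source. I'll compare replicate growth with the wild-type control as usual and report that the mutant itself is defective at 37 °C.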